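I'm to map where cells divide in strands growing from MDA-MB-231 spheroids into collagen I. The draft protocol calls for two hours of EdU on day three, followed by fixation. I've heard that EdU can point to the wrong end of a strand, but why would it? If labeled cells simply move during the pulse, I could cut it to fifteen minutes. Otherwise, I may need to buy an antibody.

The movement that matters comes after DNA synthesis. Cells drift tipward during G2, so leaders divide most often even though followers label most. The rear labels more because a larger share of its cells are cycling, and nobody knows why that is. A shorter pulse would still mark S phase, so I'll buy a phospho-histone H3 antibody to mark mitosis.

Not every lab gets this pattern, so I'll score both markers by position from the tip in independent preparations. If the profiles disagree, I'll build my map from phospho-histone H3.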